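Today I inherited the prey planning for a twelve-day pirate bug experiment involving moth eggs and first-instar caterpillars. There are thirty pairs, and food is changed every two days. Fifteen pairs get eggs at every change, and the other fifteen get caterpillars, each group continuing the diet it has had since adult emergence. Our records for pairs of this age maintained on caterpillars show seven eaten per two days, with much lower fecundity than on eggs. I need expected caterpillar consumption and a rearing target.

Most people would start by multiplying the recorded rate by the number of pairs and feeding periods. Before doing so, I should ask whether these bugs will be in the same nutritional state as the ones in our records.

That multiplication fails when the same individuals receive rich food between spells of poor prey. They seem to coast on reserves, taking only around a third as many prey during a two-day gap. Seeing eggs, caterpillars and two-day changes in one protocol brought that to mind. But our changes only renew each pair's existing diet. The caterpillar group never receives eggs, so it has no rich meals to coast on, and the baseline applies directly.

I therefore expect 15 pairs × 6 periods × 7 larvae, or 630 eaten. To keep dishes from running empty, I will offer twelve larvae per pair at each change. That makes the rearing target 1,080, delivered as six batches of 180, with some spare for poor hatching and predator-free dishes.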